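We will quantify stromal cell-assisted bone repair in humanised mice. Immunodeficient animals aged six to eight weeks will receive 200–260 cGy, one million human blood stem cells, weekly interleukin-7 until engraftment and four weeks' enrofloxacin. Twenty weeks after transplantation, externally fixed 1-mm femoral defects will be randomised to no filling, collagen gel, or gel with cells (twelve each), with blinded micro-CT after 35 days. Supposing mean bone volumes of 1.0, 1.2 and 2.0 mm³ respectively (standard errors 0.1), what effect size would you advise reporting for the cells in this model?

A host bone progenitor in these mice first experiences a sublethal radiation dose, followed by the arrival of human blood cells and a period of interleukin-7 and antibiotic exposure. It repairs its DNA, dies or persists with reduced capacity. By surgery, twenty weeks have passed, so acute injury has settled and enrofloxacin is about sixteen weeks in the past. Some lasting impairment of healing is possible, as are effects from the human immune cells. To bias the comparison, however, these would have to differ between groups, and all animals share the same history before randomisation. They may influence how much room there is for improvement, but that is part of the model in which the effect is being estimated.

An implanted stromal cell experiences detachment, embedding, a wait before surgery and then a poorly oxygenated gap. Many such cells may die or act only briefly through secreted signals. This would matter for a claim that they built the bone themselves, but any losses are already included in the measured benefit of the treatment as delivered.

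A host cell entering the defect meets collagen in both filled groups, so the carrier could contribute to repair. Its estimated contribution is only 0.2 mm³, with a 95% confidence interval of roughly −0.1 to 0.5, and using gel alone as the comparator accounts for it.

The effect to report for the cells is therefore 2.0 − 1.2 = 0.8 mm³ of additional bone at day 35. Its standard error is √(0.1² + 0.1²), or about 0.14 mm³, giving a 95% confidence interval of approximately 0.5 to 1.1 mm³. This is about 67% more bone than with gel alone in these humanised mice. The 1.0 mm³ difference from empty defects describes cells and carrier together and can be reported as a secondary comparison.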